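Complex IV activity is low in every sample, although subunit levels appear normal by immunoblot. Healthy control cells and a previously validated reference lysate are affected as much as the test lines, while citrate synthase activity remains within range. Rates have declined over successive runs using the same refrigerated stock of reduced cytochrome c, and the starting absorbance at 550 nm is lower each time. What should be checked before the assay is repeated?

Check the redox state of the cytochrome c, which has almost certainly oxidised in the refrigerator. That explains both the falling starting absorbance and the low rates in the reference lysate.

- Measure A550/A565 on a diluted aliquot. A ratio above about 6 indicates adequate reduction.
- Add a few grains of sodium dithionite to that aliquot. A substantial rise at 550 nm confirms oxidation, as a good stock is already about 95% reduced.
- If the absorbance stays low even with fresh dithionite, suspect a degraded or overdiluted stock and start from new powder.

Prepare a fresh batch using minimal dithionite, or use ascorbate followed by a desalting column, since leftover reductant distorts the rate. Use it that day or store single-use aliquots at minus 80 °C, checking the ratio after thawing.

Before using more test material, run the reference lysate at your validated substrate concentration, typically 25 to 50 µM, with a no-sample blank and a cyanide-inhibited control. Activity should return to its historical range and double with twice the lysate. If it remains low, check the buffer pH, temperature, detergent and wavelength accuracy, as the 550 nm peak is narrow.

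Repeat the affected runs, because normalising them to the reference will not reliably correct them.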